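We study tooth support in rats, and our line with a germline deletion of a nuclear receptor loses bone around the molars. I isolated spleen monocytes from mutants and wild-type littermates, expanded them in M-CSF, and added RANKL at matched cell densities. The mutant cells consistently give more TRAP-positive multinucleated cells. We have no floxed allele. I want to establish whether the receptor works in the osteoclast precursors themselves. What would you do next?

Remove the receptor from cells that grew up in a normal rat. Your mutant monocytes developed amid whatever hormonal and inflammatory changes the deletion caused. They may have arrived already primed, or richer in precursors, and that alone could generate your result. Repeating it in more rats would repeat the ambiguity.

1. Expand monocytes from several wild-type rats, keeping donors separate.
2. Divide each preparation among Cas9 with either of two independent receptor guides and Cas9 with a guide against a neutral locus.
3. Check viability and protein loss before adding RANKL. Delivery will need optimising for these cells.
4. Count osteoclasts at submaximal and full RANKL, with M-CSF alone as the negative control.
5. Calculate edited minus control for each donor, and compare the confidence interval with your germline effect.

Reproducing the increase supports an intrinsic role. Excluding it despite efficient editing points towards other cells, though an earlier developmental role could be missed. Evidence for this carry-over comes from one kinase family in mice, so this experiment is your check on whether it applies in rats.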